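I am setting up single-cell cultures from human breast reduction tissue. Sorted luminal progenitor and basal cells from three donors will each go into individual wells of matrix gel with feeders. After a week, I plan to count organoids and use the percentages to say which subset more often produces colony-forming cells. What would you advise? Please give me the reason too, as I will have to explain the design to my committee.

First test whether an organoid count tracks colony-forming cells in each subset. Score pilot wells visually, then dissociate every one separately, including those that look empty. Replate in a colony assay suited to human mammary cells and compare the two results well by well.

The reason comes from mice. In seven-day Matrigel cultures with fibroblasts, inspection misses about half the adult CD61+ luminal wells containing colony-forming cells, but few basal wells. Similar frequencies therefore look different, and blinding or replication doesn't help.

You can tell your committee that the mouse undercount is established, but its cause is not. The clones might be too small to see, or the wells might contain undivided or scattered cells. Whether human cells behave this way is also unknown, which is why you need your own pilot.

Report colony-forming cells per positive clone as a separate result. If the readouts agree closely in both subsets, keep counting organoids. If missed wells change the comparison, use the fraction of all assayed wells that give colonies after replating.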